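Like anyone editing cultured cells, I'd have assumed that a permanent, harmless edit holds its frequency. Today I read that it can decline after delivery with polyethylenimine. The edited cells probably got the heaviest dose of toxic reagent, and lose ground to their neighbours.

I also read about yeast editing plasmids with two identical promoters. Large colonies tend to be unedited, probably because recombination rids them of the nuclease's cost without removing the selectable marker. Both stories come down to lightly burdened cells outbreeding the ones that the experimenter wanted. Now for my own job.

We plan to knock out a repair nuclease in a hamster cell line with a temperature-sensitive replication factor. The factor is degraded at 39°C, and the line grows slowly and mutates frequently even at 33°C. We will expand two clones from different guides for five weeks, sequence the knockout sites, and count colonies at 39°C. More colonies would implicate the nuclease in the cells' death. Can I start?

Five weeks of impaired growth is ample opportunity for a fitter variant to spread. The replication defect is my equivalent of the toxic dose, and sequencing the knockout, like selecting the plasmid marker, wouldn't show that the burden remains. I could blame the nuclease for deaths that another change prevents. Gentler delivery wouldn't fix this, since my burden is inherited.

I need one addition. In yeast ligase mutants, apparent rescue can come with regained protein, possibly from suppressors, in two independent isolates. For hamster cells that is only a suspicion, but I can check it. I'll determine when the parent loses the factor at 39°C, then blot both scored clones, the parent and wild-type cells at that time, with a loading control. Restored protein would stop the nuclease claim. If it stays low, I'll still require that re-expressing the nuclease reverses the rescue.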